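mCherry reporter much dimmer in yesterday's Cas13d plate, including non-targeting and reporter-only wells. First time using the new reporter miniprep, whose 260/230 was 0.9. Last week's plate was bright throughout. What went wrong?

The new reporter miniprep is the likeliest culprit. Dim reporter-only wells rule out Cas13d as the main cause, and a 260/230 of 0.9 (clean DNA is around 2.0 to 2.2) suggests carryover such as guanidine salts. The ratio alone doesn't prove it, so these are the possibilities in order:

- The prep transfects poorly or contains less plasmid than you think. Contaminants can interfere with transfection, RNA can inflate A260, and minipreps often carry endotoxin, which the ratio doesn't measure. Check the concentration by Qubit, then repurify or make an endotoxin-free midiprep.
- The plasmid is wrong, rearranged or badly nicked. Run about 200 ng uncut and digested beside the old prep. If the pattern differs, start from a verified colony and get whole-plasmid sequencing.
- Something else changed that day, such as cell health, confluence, transfection reagent or imaging settings. Compare exposure and time after transfection first. If your Cas13d plasmid carries GFP and that looked normal in the non-targeting wells, a general transfection failure is unlikely.

The quickest decisive test is to transfect old and new reporter side by side, using equal amounts by Qubit, the same reagent batch and cells at 70 to 80% confluence, then read at 24 to 48 hours. If the old prep is gone, use any trusted fluorescent plasmid. If only the new prep is dim, replace it. If both are dim, try fresh reagent and a new vial of cells.

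To salvage the DNA, precipitate with 0.1 volume of 3 M sodium acetate and 2.5 volumes of ethanol, then wash twice with 70% ethanol. That removes salts but won't reliably remove endotoxin. On future columns, add a second wash and a dry spin.

I'd repeat yesterday's plate, since weak signal makes knockdown estimates unreliable, and use one tested reporter batch for the rest of the series.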